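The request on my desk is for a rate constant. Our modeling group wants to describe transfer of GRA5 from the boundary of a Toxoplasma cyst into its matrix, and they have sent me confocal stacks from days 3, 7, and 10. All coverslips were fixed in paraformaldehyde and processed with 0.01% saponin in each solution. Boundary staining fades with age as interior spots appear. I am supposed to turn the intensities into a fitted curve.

Before fitting anything, I need evidence that transfer occurs. Mature cysts lose peripheral GRA5 to continuous saponin much more readily than young ones, so my constant could describe increasing detergent sensitivity. A good fit would not distinguish the two, and these stacks cannot settle it.

I will request three fixed coverslips per age. The essential one gets a single 10-minute exposure to 0.01% saponin, followed by detergent-free washing, blocking, and staining. Dolichos lectin will probably miss the day-3 wall on that coverslip, so the second keeps saponin throughout. The third gets 0.2% Triton X-100 to show what extraction looks like. Cysts must be chosen by transmitted light and a bradyzoite marker.

Then I will plot the proportion of imaged cysts with boundary GRA5 against age, separately for each treatment. If the decline disappears with the pulse, I will tell the modelers that these data support no transfer rate. I also cannot treat the interior spots as arriving protein, since they could be displaced or newly accessible material. Nor can I enter a dark pulsed interior as zero.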